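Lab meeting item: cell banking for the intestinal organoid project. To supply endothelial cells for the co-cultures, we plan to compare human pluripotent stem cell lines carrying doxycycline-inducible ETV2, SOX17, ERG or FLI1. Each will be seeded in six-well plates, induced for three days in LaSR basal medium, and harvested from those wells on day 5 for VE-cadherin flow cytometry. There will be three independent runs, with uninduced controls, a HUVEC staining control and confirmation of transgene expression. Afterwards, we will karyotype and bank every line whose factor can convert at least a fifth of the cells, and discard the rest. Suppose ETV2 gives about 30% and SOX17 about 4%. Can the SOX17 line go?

Our rule asks whether a factor can convert a fifth of the cells, so we need to know what 4% measures. Three runs make a fluke unlikely, HUVECs show that the stain works, and the expression check rules out a silent transgene. With uninduced wells to set the background, we can accept that SOX17 performs poorly in this protocol.

But a short pulse in basal medium is the kind of protocol that works for ETV2, a pioneer factor that switches on endothelial genes, including VE-cadherin, with little outside help. For it to be a fair test of SOX17, that factor would have to be similarly fast and self-sufficient. We have reason to doubt this, because SOX17 promotes endoderm, germ cell or arterial identity depending on its partners and the signals present. LaSR basal medium supplies no FGF2 or VEGF, and cells left in their original wells for five days may be too crowded to complete a change of fate. Our replicates would faithfully repeat either limitation.

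Could that plausibly close a fivefold gap? If many cells have started converting and stalled for want of a signal, it could, and VE-cadherin alone would not reveal them. There is also a recollection, which we would need to verify, that FGF2 greatly improves SOX17-driven endothelial conversion. Whether it would rescue our line is a guess, but keeping a few vials costs very little compared with rebuilding it.

Discarding SOX17 now carries a real risk of losing a line that meets our own criterion, so it should stay. We freeze it, along with ERG or FLI1 if they fall short, and run one comparison against ETV2 with and without FGF2, either replating after induction or leaving the cells in place. Then we apply the 20% cutoff to each line's best condition before paying for karyotypes.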